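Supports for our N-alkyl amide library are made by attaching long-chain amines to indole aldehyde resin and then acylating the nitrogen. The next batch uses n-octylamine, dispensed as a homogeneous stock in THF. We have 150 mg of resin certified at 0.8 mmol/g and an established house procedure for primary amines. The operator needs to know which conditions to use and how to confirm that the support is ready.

Special conditions are needed for unprotected ω-amino acids that barely dissolve in THF or dichloromethane. Those are loaded in 3:2 acetic acid/methanol, where abundant 3 Å sieves, taken out before reduction, outperform trimethyl orthoformate. Octylamine has no carboxyl group and is already in solution, so ordinary reductive amination applies.

1. Swell the resin in dry THF so that the amine can reach the interior sites.
2. Add excess octylamine and trimethyl orthoformate in the house amounts, and shake for the usual time. Removing water favors the imine, and the advantage of sieves in acetic acid cannot be assumed here.
3. Reduce as usual to make the attachment permanent. With NaBH3CN, work vented in a hood and segregate cyanide waste, because hydrogen and HCN can form.
4. Wash well and dry, since leftover amine and solvent distort the assay.
5. Fmoc-protect a sample, then quantify the Fmoc released by piperidine at 301 nm, because actual loading can differ from certified capacity. If it is disappointing, compare both drying agents on small portions.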